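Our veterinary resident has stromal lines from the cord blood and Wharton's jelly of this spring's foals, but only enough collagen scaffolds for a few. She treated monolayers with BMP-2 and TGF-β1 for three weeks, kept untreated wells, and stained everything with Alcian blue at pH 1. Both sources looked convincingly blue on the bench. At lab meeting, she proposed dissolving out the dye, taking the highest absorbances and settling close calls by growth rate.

We asked her to take the plates to the microscope before dissolving anything. Equally blue wells can have very different prospects: Wharton's jelly cultures may carry their colour inside the cells and go on to build little cartilage. An extract mixes that colour irreversibly with the deposited matrix she needs, and untreated wells cannot correct for cellular stain that appears on induction.

She should photograph coded wells with 10× and 20× objectives, using phase contrast beside brightfield to trace the cells. A field is positive only when blue spreads outside their outlines. A dark aggregate without matrix at its rim remains undecided. Lines qualify when their share of positive fields consistently exceeds that of untreated wells, and the excess gives a tentative order.

Ties should go to cord blood, as growth rate is no guide. Even so, a jelly line that deposits matrix stays in contention.

Stain location can flag false positives, but it is unproven for ranking within one tissue. She should reserve a scaffold for a rejected line and compare safranin O and type II collagen at day 28.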